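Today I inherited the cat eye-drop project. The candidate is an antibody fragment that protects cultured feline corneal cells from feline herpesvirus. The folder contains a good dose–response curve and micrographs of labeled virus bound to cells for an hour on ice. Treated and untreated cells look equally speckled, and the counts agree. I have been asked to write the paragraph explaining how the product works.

Virus counted on cold cells may be held mostly by heparan sulfate, with firmer receptor contacts going unmeasured. These pictures therefore cannot tell me that attachment is intact. At body temperature, treated cells might keep only half as many particles, and I would be crediting that loss to a later step.

I need a warm comparison. I'll give virus two hours at 37°C with the fragment, an inactive fragment or buffer, then share each mixture among cold binding, warm binding and infection. Warm cells get 20 minutes of virus at 37°C, followed by 100 minutes in medium with the matching treatment before fixation.

Without stripping the surface, I'll count all particles per cell. Separate capsid and envelope labels will give me the fraction that has lost its envelope. Relative to control, these are A and P, and their product estimates capsid delivery. Low A would point toward unstable attachment, and low P toward impaired penetration.

The precedent is narrow and comes from another herpesvirus, so I'll assume neither outcome. Early samples will help me distinguish poor retention from degradation.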